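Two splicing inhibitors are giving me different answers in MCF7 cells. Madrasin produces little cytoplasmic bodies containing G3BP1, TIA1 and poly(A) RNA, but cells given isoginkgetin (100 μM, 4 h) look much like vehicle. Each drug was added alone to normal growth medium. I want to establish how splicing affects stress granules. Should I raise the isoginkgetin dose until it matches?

Keep that dose for now and add a stressor. Treat vehicle and isoginkgetin cultures with or without 0.25 mM arsenite for their last half hour, then count cells with granules. Isoginkgetin should largely prevent assembly, an effect hidden when controls have none. Titrate afterward, as evidence across cell lines is limited.

Madrasin is a misleading benchmark. Its bodies carry your three markers yet lack eIF3b, eIF4B and RPS6, and persist through cycloheximide or ISRIB. Verify those properties against arsenite granules, and describe the bodies as stress-like.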